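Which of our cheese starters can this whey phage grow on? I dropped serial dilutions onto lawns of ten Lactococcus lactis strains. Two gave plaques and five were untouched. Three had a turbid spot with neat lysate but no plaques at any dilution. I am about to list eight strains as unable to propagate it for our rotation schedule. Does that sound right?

The three turbid spots without plaques stand out. They may reflect non-productive damage, but phages can also multiply without spreading enough to form plaques, so those starters remain undetermined. Infect exponential broth cultures at about 0.1 phage per cell and incubate for 24 hours under their normal conditions. Titrate cell-free samples from the start and end on your propagation strain. Run duplicates on two separate occasions, with phage-only and starter-only controls. A repeatable rise beyond titration error and changes in those controls means the starter propagates your phage.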